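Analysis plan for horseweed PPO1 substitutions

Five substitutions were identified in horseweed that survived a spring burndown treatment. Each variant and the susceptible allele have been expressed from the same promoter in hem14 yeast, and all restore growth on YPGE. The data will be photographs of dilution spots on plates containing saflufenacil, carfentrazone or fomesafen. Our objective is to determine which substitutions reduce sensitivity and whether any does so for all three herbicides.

Growth on a herbicide plate reflects how much compound reaches the enzyme as well as how sensitive that enzyme is. A shared medium with modest doses could therefore make every allele appear cross-resistant.

Conditions will be fixed per herbicide before any variant is scored. We will expose the susceptible strain to twofold dose series at pH 3 and pH 6 and select a combination that almost eliminates growth. Series will center on 500 µM for saflufenacil, which should favor pH 3, and 100 µM for carfentrazone, which should favor pH 6. Doses hundreds of times the enzyme IC50 are expected. These values are provisional, since their support is narrow and qualitative.

Variants will then be compared with the susceptible strain in four biological replicates, each scored against a herbicide-free plate of identical pH and DMSO content.

If the susceptible strain persists throughout, as is plausible for fomesafen even at 500 µM, that compound will be recorded as uninformative and tested on enzyme or plants. We will not infer potency rankings or field resistance levels from plate doses.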